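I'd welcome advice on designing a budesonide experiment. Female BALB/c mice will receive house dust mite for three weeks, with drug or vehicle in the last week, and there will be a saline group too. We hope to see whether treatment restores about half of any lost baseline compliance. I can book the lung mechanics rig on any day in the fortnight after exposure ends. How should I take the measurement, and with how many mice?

A rescue experiment can only work within the gap that its assay sees between sick and healthy. If the property varies with the starting state and extent of the test, a convenient, limited test may squeeze that gap almost to nothing, leaving no room for improvement to show.

Compliance in your model behaves this way. Vehicle mice should sit only about 3% below saline mice by oscillometry, and about 6% below by partial pressure–volume loops. Half of either would be lost in the scatter, and you might conclude that there was nothing to treat or that the drug had failed.

Neither null would mean that compliance was normal. Full-range loops from degassed lungs reveal a deficit near 35%, probably because they remove differences in initial air content, so make that your primary outcome. Book the rig within three days of the last exposure, as the deficit roughly halves by day ten.

Drug effects on this measure aren't established, so get the deficit Δ and its standard deviation from a pilot, then use n ≈ 16[SD/(fΔ)]² per group, with f = 0.5. In each deeply anesthetized mouse, finish any other mechanics before the terminal degassing, which takes about five minutes of pure oxygen and five of occlusion. Then inflate slowly to 40 cmH₂O, deflate to −10, and calculate compliance over a fixed 3–7 cmH₂O stretch of the deflation limb.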